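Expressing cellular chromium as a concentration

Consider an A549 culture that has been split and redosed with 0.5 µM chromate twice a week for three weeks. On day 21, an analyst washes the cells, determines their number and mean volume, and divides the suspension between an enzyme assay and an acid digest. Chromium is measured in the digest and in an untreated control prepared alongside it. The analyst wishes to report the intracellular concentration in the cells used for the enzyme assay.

The standard calculation applies. Divide the amount of chromium in the digest by the product of the number of cells digested and their mean volume, then subtract the control concentration.

Trouble arises when a long-term burden is projected from the first day, because continuously exposed, passaged cells can end up well below their 24 h level. In this example, the digest and the assay share one day-21 suspension, so no projection is involved. Report the calculated value as the concentration at harvest.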